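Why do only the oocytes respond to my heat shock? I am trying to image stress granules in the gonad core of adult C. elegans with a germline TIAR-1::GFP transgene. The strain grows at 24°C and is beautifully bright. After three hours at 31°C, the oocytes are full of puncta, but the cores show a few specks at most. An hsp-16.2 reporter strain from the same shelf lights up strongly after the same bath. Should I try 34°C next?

Nearly empty cores beside responsive oocytes are what you get when worms grow up at 24°C. Warm rearing keeps germline transgenes bright but almost abolishes large core granules. It spares oocyte granules and hsp-16.2 induction, which is why your controls look fine.

Before trying a hotter bath, raise a new batch at 20°C from hatching, with plenty of food, and measure the incubator temperature. Briefly cooling your present adults may not help. If the transgene silences, use endogenously tagged TIAR-1 or stain for CGH-1.

Pick mid-L4s, hold them at 20°C for 18–20 hours, then submerge sealed, seeded plates at 31°C for three hours. Image at once alongside unheated controls, scoring cores separately from oocytes and ignoring perinuclear P granules. Expect large core granules in roughly nine in ten heated animals, compared with fewer than one in ten after warm rearing. If cores remain empty, verify the genotype, particularly tiar-1.

The mechanism is unknown and the evidence is limited, so confirm the effect by heating siblings reared at each temperature together.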